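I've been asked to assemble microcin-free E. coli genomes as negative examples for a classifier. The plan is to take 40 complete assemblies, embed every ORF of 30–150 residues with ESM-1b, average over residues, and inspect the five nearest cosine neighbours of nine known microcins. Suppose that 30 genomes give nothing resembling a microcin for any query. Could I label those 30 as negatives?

I would be treating failure to reach a shortlist as absence, with tens of thousands of entries competing for the places. That only works if the ranking reliably lifts real members above the crowd. A score based on angle throws away magnitude, and may thereby favour unrelated entries that happen to line up with the query. That explanation is plausible but untested.

In my case a divergent microcin could sit far below fifth place. Nine agreeing queries feel reassuring, but they all share one metric, and cosine can fail for all of them. My errors would run one way: carriers would be labelled negative, and I'd teach the classifier to reject the unusual microcins we most want.

So I couldn't assign those labels yet. I'll rerank the same embeddings by Manhattan distance, Σ|qᵢ − xᵢ|, smallest first, with no normalization. Euclidean distance on the raw vectors should do about as well.

Since other labs report mixed results, I'll check my exact pipeline on whole genomes with known microcins, excluding self-matches and requiring recovery within the top five. I'll also search separately for the conserved exporter, and hold back any genome that has it. Those that remain empty under a validated ranking can be labelled "not detected".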